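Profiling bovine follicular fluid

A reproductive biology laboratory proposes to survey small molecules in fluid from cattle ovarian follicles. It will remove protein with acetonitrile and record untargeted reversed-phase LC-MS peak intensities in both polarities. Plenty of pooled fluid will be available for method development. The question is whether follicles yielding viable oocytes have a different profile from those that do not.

Most analysts would begin with acetonitrile alone. In plasma, however, adding 1% formic acid first gives stronger, more reproducible signals. That benefit is unestablished in follicular fluid, so test it.

Take ten 50 µL aliquots of one pool. Mix five with 5.6 µL of 10% aqueous formic acid and five with equal water, then precipitate identically. Inject in random order with matched blanks. If acid gives shared features higher raw intensities and lower coefficients of variation while preserving priority analytes, pretreat every sample, blank and control. Otherwise, use plain acetonitrile throughout.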